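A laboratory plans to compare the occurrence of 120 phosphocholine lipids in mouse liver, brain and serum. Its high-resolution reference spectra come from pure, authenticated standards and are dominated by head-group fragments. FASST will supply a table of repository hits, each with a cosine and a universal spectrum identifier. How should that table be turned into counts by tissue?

Mislabelled references are the customary concern, but authenticated standards dispose of it.

A less visible difficulty is that the scores describe simplified stand-ins for the observations. Detail omitted for speed cannot count against a match, which is probably why such searches can admit so many poor ones.

Here, an indexed spectrum may retain the familiar head-group ions while omitting peaks that mark it as something else. Filtering the table directly would exaggerate occurrence and could place lipids in the wrong tissues.

The table is therefore a candidate list, and every row must be rescored on raw data. Retrieve each scan by its identifier, setting aside failures. Pair peaks one-to-one within 0.02 Da and calculate Σ(aᵢbᵢ)/√(Σa² × Σb²), where a and b are consistently scaled intensities. The numerator covers paired peaks, and the denominator covers all peaks, unfiltered. Retain values above 0.7 with, initially, at least three matched ions. Record the fraction retained per query, then add the tissue labels and count.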